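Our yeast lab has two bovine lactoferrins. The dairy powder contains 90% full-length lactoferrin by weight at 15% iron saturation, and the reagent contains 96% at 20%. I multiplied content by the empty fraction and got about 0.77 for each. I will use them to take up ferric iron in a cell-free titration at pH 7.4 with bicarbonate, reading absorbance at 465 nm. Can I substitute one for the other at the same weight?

Yes, your calculation suits this job. It becomes unreliable when people use it to predict yeast inhibition. Products with matching iron capacity can differ by an order of magnitude there, probably because some contain strongly antifungal fragments. That work calls for fragment profiles and for varying source and iron status separately.

Your titration contains no cells, however, and its signal comes from iron binding itself. How strongly a fragment inhibits yeast has no bearing on it, so go ahead with ordinary stoichiometry.

At about 80 kDa, a milligram of lactoferrin is 12.5 nmol of protein and carries 25 nmol of sites. Free capacity in nmol per milligram of powder is therefore 25 × lactoferrin fraction × (1 − fractional saturation). That gives 25 × 0.90 × 0.85 for the dairy powder and 25 × 0.96 × 0.80 for the reagent, or about 19 nmol for both.

Weigh equal amounts, add ferric nitrilotriacetate in small steps, and let each reading settle. Subtract a reagent blank and correct for dilution. Both curves should level off at about the same iron addition.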